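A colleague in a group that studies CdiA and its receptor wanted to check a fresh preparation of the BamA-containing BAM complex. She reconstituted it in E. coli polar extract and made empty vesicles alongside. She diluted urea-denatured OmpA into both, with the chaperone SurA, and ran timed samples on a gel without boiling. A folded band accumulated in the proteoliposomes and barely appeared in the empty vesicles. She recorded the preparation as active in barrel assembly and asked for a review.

Her lipid and her conclusion are sound. Polar extract becomes a problem when the readout is CdiA self-cleavage, because CdiA appears to dock on BamA and insert itself, and for that it needs a bilayer such as DMPC. Her substrate is OmpA, so she is measuring BamA's own folding activity, which extract supports. The low folding in empty vesicles is just what makes this lipid useful to her. She should keep the extract, calculate folded/(folded + unfolded) at each time, compare it with the empty control, and carry on using the preparation.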